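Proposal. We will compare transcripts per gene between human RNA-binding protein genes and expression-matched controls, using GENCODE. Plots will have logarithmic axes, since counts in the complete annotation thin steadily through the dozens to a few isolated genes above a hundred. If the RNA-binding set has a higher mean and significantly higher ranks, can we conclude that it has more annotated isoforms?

Review. Abundant transcripts are easier to discover, but the matched controls cover that. Database counts can also be cut short by a retention limit, which makes the top value ambiguous and narrows group differences. That probably explains the ceiling of ten in Ensembl's Atlantic salmon annotation (release 112), where genes at ten should be left out of every group's mean.

Such a limit would leave an abrupt end to the distribution. Your tail tapers to scattered large values, so there is no ceiling class to remove. Keep all the genes and compare them as proposed. The result you describe would support the conclusion that the RNA-binding set has more annotated isoforms.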